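At first glance, I would dismiss a gut bacterium that appears after sorting with a sugar-binding protein but is undetected in the starting sample. That would be a mistake. Sorting can concentrate rare cells until they become detectable, so requiring detection beforehand throws away real binders.

My other reading concerns prion protein, normally recognised by surviving protease and shifting to a smaller size on a blot. Dried onto steel, it can survive without shifting, possibly because the surface protects the cutting sites. Demanding the shift lets contaminated steel pass as clean.

The mechanisms differ, but each rule makes a usual property compulsory, and so erases one class of true positives. Now for my own job.

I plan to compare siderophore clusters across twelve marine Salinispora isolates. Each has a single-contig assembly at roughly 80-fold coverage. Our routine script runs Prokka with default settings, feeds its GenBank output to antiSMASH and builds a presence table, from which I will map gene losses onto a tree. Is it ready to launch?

The compulsory property here is that a gene must not overlap a predicted RNA. One that does is my rare bacterium or unshifted band, and my tree would display its rejection as an evolutionary loss. I don't know that these clusters contain such a gene, but the table wouldn't tell me. Unlike the band, it wouldn't even be visible for reinterpretation, so I must return to the DNA.

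The script needs changing. Prokka's defaults let even a questionable tRNA on the opposite strand eliminate a whole coding sequence, and antiSMASH accepts the shortened list. I'll supply unannotated FASTAs with `--genefinding-tool prodigal`, match genes by protein similarity and order, and add the locus tags last. No loss goes on the tree until I've checked it with tblastn and inspected the interval.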